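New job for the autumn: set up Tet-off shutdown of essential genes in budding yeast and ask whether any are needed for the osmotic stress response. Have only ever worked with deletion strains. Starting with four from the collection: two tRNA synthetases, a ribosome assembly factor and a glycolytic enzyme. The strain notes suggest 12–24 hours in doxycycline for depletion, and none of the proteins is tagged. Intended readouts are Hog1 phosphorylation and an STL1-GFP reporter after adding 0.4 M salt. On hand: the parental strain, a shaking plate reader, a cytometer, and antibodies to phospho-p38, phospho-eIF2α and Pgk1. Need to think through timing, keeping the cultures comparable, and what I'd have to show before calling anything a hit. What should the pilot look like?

Build the pilot around finding the earliest useful depletion time. By 12 to 24 hours, all four shutdowns could reduce STL1-GFP simply by impairing protein synthesis, so the key addition is an unrelated inducible reporter, such as estradiol-driven GFP.

1. Follow growth of all four strains and the parent with and without 10 µg/mL doxycycline. Note when each slows, and whether it is already sick untreated.

2. Sample around that point, starting with 0, 4, 8, 12 and 24 hours. Stagger doxycycline additions and dilute with warm medium so cultures stay in log phase and reach OD600 0.3 to 0.5 together.

3. Check shutdown by RT-qPCR, remembering that protein loss lags behind. Rising phospho-eIF2α gives functional evidence for the synthetases, but it reports only one route to inhibition, so a flat signal can't exclude a severe translation defect. Measure synthesis in each strain at your chosen time, since even the two synthetases may differ. Use a short 35S-methionine pulse, or the methionine analogue HPG for your cytometer, and subtract a cycloheximide-treated background.

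4. Add NaCl to 0.4 M, alongside a medium-only control. Harvest straight into TCA at 0, 5, 15, 30 and 60 minutes, since spinning live cells can activate Hog1. Blot with anti-phospho-p38, and check Pgk1 against a total-protein stain because it may shift. Add a total Hog1 antibody and a hog1 deletion control.

5. Measure both reporters at 0, 60 and 90 minutes, gating for size and viability. Run the parent through a cycloheximide titration to see how much STL1-GFP falls for a given loss of control reporter. Match both the depth and duration of each strain's synthesis deficit, since a brief dose won't mimic hours of depletion, and blot these cultures for Hog1 too.

I'd call a hit only if the defect is doxycycline-dependent, appears in viable cells in three independent cultures, exceeds what matched translation inhibition produces, and is rescued by a plasmid copy of the gene.

Reduced Hog1 phosphorylation at five minutes with normal total Hog1 is the strongest lead, because activation uses existing proteins. If only GFP falls, measure STL1 mRNA at 15 minutes. Prolonged phosphorylation in the glycolytic strain should prompt a glycerol measurement. If depletion can't be separated from general decline, switch to an auxin-inducible degron, which often works within an hour.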